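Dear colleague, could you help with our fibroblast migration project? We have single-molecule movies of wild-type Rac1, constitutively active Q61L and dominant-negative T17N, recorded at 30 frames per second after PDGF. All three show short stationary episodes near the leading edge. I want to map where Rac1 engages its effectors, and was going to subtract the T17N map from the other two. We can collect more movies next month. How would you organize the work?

That subtraction could erase real effector sites, because it treats T17N stops as background. T17N holds on to exchange factors, and any slow partner can immobilize a GTPase. An inactive mutant can therefore stop more than an active one. For KRAS after EGF, the activator SOS1 can be trapped around twice as much as the effector BRAF. Even there the evidence is mixed, so test the idea for Rac1 as follows.

1. Replace your baseline with serum-starved or receptor-inhibited wild-type.
2. List partners on both sides, such as Tiam1 upstream and PAK downstream, and track them under the same PDGF treatment. These first two steps matter most.
3. Predict each variant's trapping roughly as Σ pᵢfᵢ. For every free or bound state, multiply its share of time by its trapped fraction, then add the products.
4. Record below one molecule/µm², before PDGF and at matched times afterward.
5. Keep tracks of at least ten frames. Begin with a 50 nm radius and five-frame minimum residence, checked against localization precision. Report trapped time over tracked time, event frequency and zone size.
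6. Score immobile molecules separately, as those whose 200 ms diffusion coefficient is below the 95th percentile for fluorophores fixed on glass.
7. Compare each variant's zone-size distribution with its partners'. Differences may be too small to classify single events, and durations may tell you little.
8. Image Rac1 with each candidate in two colors. Compare area-normalized pair-distance distributions against an inert membrane protein.
9. Measure GTP loading by pull-down. Heavy trapping, low loading and activator colocalization together suggest unproductive upstream binding.
10. Deplete the suspected exchange factor before claiming that it causes the stops.

Label a region as an effector site only where the effector imaging supports it.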